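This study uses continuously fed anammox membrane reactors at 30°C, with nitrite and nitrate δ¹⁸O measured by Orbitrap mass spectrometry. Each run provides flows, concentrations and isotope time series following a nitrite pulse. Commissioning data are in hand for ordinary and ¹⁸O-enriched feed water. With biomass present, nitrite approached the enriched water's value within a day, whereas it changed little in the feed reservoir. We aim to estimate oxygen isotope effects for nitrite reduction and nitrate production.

Runs will be fitted individually before any pooling. With exchange this fast, errors in modelling it can make fitted effects vary with the label, which a global fit would conceal.

Each inoculum will supply unlabelled, +25, +55 and +110‰ runs, with three runs per level. Balances will include inflow, outflow and nitrite exchange at k(δwater + εeq − δnitrite), taking εeq as 12‰ and k as measured abiotic plus fitted biological exchange. Nitrate will form at approximately ⅔δnitrite + ⅓δwater − E, where E combines the oxidation and water incorporation effects. Priors on effects will span zero and be compared with posteriors.

The primary diagnostic will be every parameter, including E, plotted against reactor water δ¹⁸O. Pooling requires an absence of trends. Any trend will prompt refits across fixed common k values, with unresolved drift stated as model uncertainty.

Natural-abundance applications will then use unlabelled estimates, full-range sensitivity tests and exchange reassessed for local cell density. Because the drift is little studied, we will not claim that unlabelled runs are free of bias.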